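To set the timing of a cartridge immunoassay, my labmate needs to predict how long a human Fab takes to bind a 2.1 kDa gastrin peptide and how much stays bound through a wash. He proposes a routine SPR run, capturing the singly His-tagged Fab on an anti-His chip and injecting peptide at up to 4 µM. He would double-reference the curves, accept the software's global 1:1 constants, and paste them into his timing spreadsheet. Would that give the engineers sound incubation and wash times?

The spreadsheet is only as good as the two rates, and I would change how he obtains them. For some Fab-peptide pairs on this surface, the response reverses direction during injection at high concentrations, and double referencing does not correct it. Forcing a global 1:1 model through a falling association signal risks distorting both timings.

He should run duplicate two-fold dilutions, look at the top ones, and keep only the association data preceding any reversal. Fitting y = Beq × (1 − exp(−kobs × t)), with plateau Beq, gives a kobs for each concentration, and the slope of kobs against concentration gives kon. He should then fit dissociation by itself for koff, with a zero endpoint unless the artifact leaves a shifted baseline that needs a free offset. These rates are reproducible, although some bias may persist.

With those rates in the spreadsheet, he should estimate the incubation for 95% of equilibrium binding as 3/(kon × C + koff), where C is the concentration of the partner in excess, and limit the wash to 0.1/koff to retain about 90%.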